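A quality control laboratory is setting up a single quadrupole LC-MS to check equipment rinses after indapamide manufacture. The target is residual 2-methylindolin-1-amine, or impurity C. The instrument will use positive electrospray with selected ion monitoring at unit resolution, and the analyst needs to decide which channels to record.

The target is an unacylated N-aminoindoline, which makes it easy to oxidise. Its nominal mass of 148 becomes 149 on protonation, and losing two hydrogens leaves 147, potentially the dominant ion. A quadrupole fixed on 149 discards that signal permanently. Therefore, record m/z 147.1 as the main channel and 149.1 as support. Scan a fresh standard first, since this preference may not transfer between sources.

The same hydrogen loss before injection produces 2-methylindol-1-amine, which also protonates to 147.1. It follows that identification requires a retention time matching the impurity C standard.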